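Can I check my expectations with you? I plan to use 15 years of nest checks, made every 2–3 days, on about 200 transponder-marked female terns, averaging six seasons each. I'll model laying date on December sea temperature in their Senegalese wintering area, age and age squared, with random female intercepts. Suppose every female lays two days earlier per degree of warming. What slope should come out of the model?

Let's draw one line per female, with laying date against December temperature. Every line falls two days per degree, and they differ in height because some birds are habitually early. The model estimates a blend of the slope within females and the slope among their averages, so we need to ask whether the second could pull it away from the first.

That would happen if inherently early females were sampled mainly in warm years, for example through turnover during a warming trend. But each bird contributes about six seasons, and sea temperature fluctuates from winter to winter, so much of the temperature variation occurs within her own record. Random intercepts also downweight comparisons among birds when laying date is repeatable. As a rough estimate, those comparisons might carry a tenth of the weight or less. Even an among-female slope of zero or minus four would then shift our answer by only about 0.2 days per degree, and nothing you describe suggests such a mismatch. We can confirm this by fitting each female's mean temperature and her deviations from it separately.

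We might also wonder about the nest checks. Visiting every two to three days blurs each date by a day or so, and may record it slightly late. Unless that delay changes with winter temperature, it affects the intercept and the scatter while leaving the slope alone. Across roughly 1,200 records, we can readily resolve shifts smaller than the checking interval.

We should therefore expect a slope of about −2 days per °C, with the age terms accounting for changes as females mature. Since all birds share just 15 winter temperatures, adding a random year intercept will give a more realistic confidence interval, but the expected slope stays the same.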